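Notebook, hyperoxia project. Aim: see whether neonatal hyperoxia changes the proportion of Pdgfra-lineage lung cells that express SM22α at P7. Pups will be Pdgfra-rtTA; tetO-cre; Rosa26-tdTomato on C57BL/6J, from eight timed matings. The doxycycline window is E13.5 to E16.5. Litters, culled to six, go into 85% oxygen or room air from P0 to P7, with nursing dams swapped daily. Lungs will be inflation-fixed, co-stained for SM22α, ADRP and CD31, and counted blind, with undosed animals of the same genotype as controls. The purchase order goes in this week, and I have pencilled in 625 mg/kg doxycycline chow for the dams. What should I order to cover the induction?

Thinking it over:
The driver is an rtTA, so doxycycline switches Cre on, and the tdTomato mark is permanent once made. I only need enough drug to reach the embryos during those three days. Chow at 625 mg/kg is a usual dose for this, and doxycycline crosses the placenta. A dam eating four or five grams a day takes in about three milligrams, which should be ample.

Would feeding be too slow for such a short window? Dams may eat a little less on the first night of a new diet, and recombination will lag behind the switch. That could leave some Pdgfra cells unmarked, but I am measuring a proportion among the marked cells, and dosing finishes before any litter is assigned to oxygen. Incomplete labelling should therefore affect both arms alike, so injections would add handling stress in pregnancy for little gain.

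Carryover is the more serious thought. If drug lingered past birth, cells that changed their Pdgfra expression in hyperoxia could be labelled differently, and I would be comparing different populations. But withdrawal at E16.5 leaves about two and a half to three days before delivery, and mice clear circulating doxycycline with a half-life of hours. A small tissue residue is possible, though any late labelling should be minor beside three days of full induction. Swapping dams daily also shares whatever remains in the milk between the arms. Leak from tetO-cre without drug could blur the lineage too, but the undosed animals of the same genotype are already there to reveal it.

That leaves quantity. Eight dams eating five grams a day for three days need about 120 grams, so even with generously filled hoppers, spillage and a repeat round of matings, a kilogram is plenty. I am confident the pencilled choice is suitable. This week I'll order one kilogram of the 625 mg/kg doxycycline chow, or the supplier's smallest pack above that, and feed it from E13.5 to E16.5 as planned.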